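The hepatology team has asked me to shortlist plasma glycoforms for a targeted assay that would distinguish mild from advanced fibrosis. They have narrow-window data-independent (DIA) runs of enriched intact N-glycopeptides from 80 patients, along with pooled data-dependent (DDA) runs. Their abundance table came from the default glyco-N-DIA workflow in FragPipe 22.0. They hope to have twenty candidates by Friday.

I cannot rank glycoforms that never reached the table. That workflow's library excludes glycans lacking UniMod identifiers, possibly four or five identifications in ten, however many runs feed it. I will first establish coverage by searching the DIA data in Byonic with precursors computed from MS1, since DIA-Umpire recovers far less and MSFragger's DDA treatment barely works. Next I will calculate exported over identified peptide-glycan pairs for each composition. Extending the builder's UniMod table might restore missing ones, but that is untested. Unless they then acquire abundances, my shortlist must say that it considered only a subset.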